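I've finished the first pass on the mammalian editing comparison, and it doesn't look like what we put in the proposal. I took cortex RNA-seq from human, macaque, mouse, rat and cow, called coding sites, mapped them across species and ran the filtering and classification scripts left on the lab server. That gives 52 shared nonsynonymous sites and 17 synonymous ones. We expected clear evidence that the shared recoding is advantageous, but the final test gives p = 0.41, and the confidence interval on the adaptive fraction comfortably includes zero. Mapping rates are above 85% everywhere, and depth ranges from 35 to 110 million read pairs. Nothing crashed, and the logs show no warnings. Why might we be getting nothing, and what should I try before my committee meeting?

Most likely nothing is broken and the test has little power. Conserved recoding is rare in mammals, so 52 sites is plausible. Random A-to-G changes are already roughly three-quarters nonsynonymous, about what you found, and with 17 synonymous sites you'd need around a twofold excess for reliable detection. Deeper sequencing probably won't change that much.

Still, read the inherited scripts, because a wrong comparison runs without warnings. The denominator should be adequately covered, conserved adenosines, classified by the effect of A-to-G on the coding strand. Check whether "shared" requires all five species and whether low coverage counts as unedited, either of which lets your shallowest library set the limit. If the scripts discard edits that restore an ancestral amino acid as merely compensatory, put them back, since ancestry shows only that G was once tolerated. Whether such edits beat a genomic G is disputed, so check the result both ways.

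The quickest check is to trace GRIA2 Q/R and R/G, GRIK2 Q/R, KCNA1 I/V and CYFIP2 K/E through each step. If they vanish or are misclassified, fix that step. Then look at the mismatch spectrum. If A-to-G is below about 80%, SNPs or mapping errors may be diluting the signal, so tighten those filters.

Before the meeting, run one labeled follow-up comparing editing levels at shared nonsynonymous and synonymous sites, and simulate the adaptive fraction you could have detected. If the checks pass, present the original estimate with its upper bound. It shows no detectable overall excess, while leaving room for individually important sites.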